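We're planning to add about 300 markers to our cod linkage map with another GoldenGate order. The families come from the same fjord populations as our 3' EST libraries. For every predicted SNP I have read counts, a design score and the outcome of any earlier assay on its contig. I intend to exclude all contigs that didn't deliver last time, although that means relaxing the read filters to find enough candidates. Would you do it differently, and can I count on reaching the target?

Keep your filters at four or more reads and a minor allele frequency above 25%, and bring back the contigs whose assay failed. A different SNP on such a contig becomes a polymorphic marker about half the time, much like one on an untried contig, despite slightly more assay failures. Your exclusion would throw those good candidates away. The weaker group is the contigs that scored monomorphic, where about a third of second attempts pay off.

Pool untried and failed contigs at equal priority and allow about 600 assays for 300 markers. If that pool runs out, allow three assays for each further marker from monomorphic contigs.

No, the total isn't guaranteed. These are average yields known from one cod array, scored in the discovery populations and their neighbours. Your material fits that setting, but the figures aren't established for third attempts on a contig, and candidates hand-picked by annotation cost nearer four assays per marker. Leave some margin, and order from untried and failed contigs first.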